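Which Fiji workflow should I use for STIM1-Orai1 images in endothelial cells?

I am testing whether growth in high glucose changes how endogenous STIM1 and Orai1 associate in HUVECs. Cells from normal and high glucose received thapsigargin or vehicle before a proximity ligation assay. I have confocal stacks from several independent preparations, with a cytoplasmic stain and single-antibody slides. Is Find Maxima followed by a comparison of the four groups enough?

Counting maxima is the standard route, but it throws away spot size. After store depletion, STIM1 and Orai1 crowd into junctions, and their spots can expand with no gain in number. You could get matching counts from cells whose association differs considerably. Merging of neighbouring amplification products might explain this, though that is untested.

Other labs do see clear increases in count, and why experiences differ is unknown. The essential job is therefore to compare count, area and intensity in your own controls.

1. Verify that the slides being compared were processed side by side and amplified for the same time. Longer amplification can itself enlarge spots.
2. Work from unsaturated images in which the smallest spot spans several pixels. Treat every stack alike, bearing in mind that projection can fuse spots from different depths.
3. Trace cells on the cytoplasmic channel, and subtract background from the spot channel.
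4. Use the single-antibody slides to fix one cutoff for each experiment. Make sure vehicle spots remain visible, and avoid automatic thresholds for individual images.
5. Run Analyze Particles on each outline. Set a minimum size against noise, leave circularity and maximum size unrestricted, and skip watershed.
6. Save count, total positive area and integrated intensity. Calculate mean spot area in µm² as total positive area divided by count. A cell without spots has no mean area, so leave that entry blank.
7. Look only at normal-glucose cells, and identify the measure that separates thapsigargin from vehicle most consistently. Write it down as your primary outcome, and use these controls to estimate the effect size.
8. Calculate the thapsigargin response within each glucose condition, then compare those responses across independent preparations.

Finally, rerun with slightly higher and lower cutoffs, see whether intensity tracks area, and compare your conclusion with store-operated calcium entry. If you report area, describe it as a relative measure of proximity, since it does not tell you how many complexes formed.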